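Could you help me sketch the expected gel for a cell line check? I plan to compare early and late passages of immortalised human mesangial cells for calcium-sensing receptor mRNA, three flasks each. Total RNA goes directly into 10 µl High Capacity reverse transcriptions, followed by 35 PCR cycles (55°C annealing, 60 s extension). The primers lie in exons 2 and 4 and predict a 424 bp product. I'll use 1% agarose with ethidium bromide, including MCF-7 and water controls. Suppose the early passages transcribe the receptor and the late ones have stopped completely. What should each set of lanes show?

I'll start with what comes out of the flasks. Early cells supply receptor mRNA, while late cells, having stopped transcription, should have lost their old message through decay and division. Both still carry the gene, and without DNase treatment some genomic DNA will follow the RNA into the PCR. Could that give the late passages a band? The primers in exons 2 and 4 span two introns, making the genomic product several kilobases long. A 60 s extension is very unlikely to amplify that, and it would not run at 424 bp anyway. I would need an intronless copy of the gene to mimic the message, and I have no reason to expect one.

Next I follow the RNA into cDNA. Degradation or a failed reverse transcription could lose the signal, but the kit's random primers cover these upstream exons without having to copy all the way from the poly(A) tail. Reasonably intact RNA should provide enough templates for 35 cycles to reveal even modest expression. A failed preparation would look just like a silent gene, though, so I would amplify a housekeeping transcript from each cDNA to support the blank lanes.

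Finally, the product reaches the gel, where 1% agarose will separate 424 bp adequately from primer dimers. After 35 cycles, I would read the band as present or absent, without making much of its brightness.

My sketch therefore has one band at 424 bp in each of the three early lanes, just above the 400 bp marker, and no such band in any of the three late lanes. MCF-7 should show the same 424 bp band, and water should be blank. Any lane might have a faint primer-dimer haze below roughly 100 bp, but I expect no genomic band.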